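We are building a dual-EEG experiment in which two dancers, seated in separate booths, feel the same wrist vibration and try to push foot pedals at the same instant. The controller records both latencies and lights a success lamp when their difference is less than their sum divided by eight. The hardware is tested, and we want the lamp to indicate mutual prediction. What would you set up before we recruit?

Dancers who simply stamp immediately will often light that lamp, because speeded reactions are naturally similar. Taper the tolerance for quick pushes. For each latency t in seconds, use A = (exp(t) − 1)/2.5 below 1.6 s and A = t otherwise. Light the lamp when the untransformed difference is under (A1 + A2)/8. Allow planning time, and explain that hurrying makes success harder, but keep the equation and changeover point private. This may not transfer to pedals, as findings vary between labs, so verify that pairs instructed to race score below pairs trying to coordinate.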